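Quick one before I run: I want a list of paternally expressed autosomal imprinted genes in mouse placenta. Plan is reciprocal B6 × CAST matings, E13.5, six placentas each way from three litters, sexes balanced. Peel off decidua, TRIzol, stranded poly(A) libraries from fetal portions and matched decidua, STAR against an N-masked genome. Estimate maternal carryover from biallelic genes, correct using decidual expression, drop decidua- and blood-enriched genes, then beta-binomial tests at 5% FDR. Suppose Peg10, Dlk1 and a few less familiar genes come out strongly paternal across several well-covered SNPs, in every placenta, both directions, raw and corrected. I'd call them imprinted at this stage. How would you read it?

With placenta, I worry first about maternal tissue, because peeling off decidua leaves some maternal cells and blood behind. But those cells contribute the mother's allele in both crosses. They can mimic maternal expression or dilute a paternal signal, and cannot plausibly create a strong paternal one. Overcorrection could push a biallelic gene toward the father, but your candidates are already paternal in the raw counts.

Next I wonder whether the alignment or the strains themselves could fool me. N-masking leaves some reference bias around indels, and B6 and CAST have many cis-regulatory differences. Both would favour the same strain whichever parent supplied it, whereas your favoured allele switches with the cross. Random monoallelic expression or amplification of a few molecules should not pick the father in all twelve placentas across several well-covered SNPs.

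Could an unfamiliar gene pass all of that by borrowing another transcript's reads? Stranded libraries largely exclude an overlapping antisense RNA. Mismapped X-linked reads would look maternal, since the paternal X is preferentially silenced in mouse placenta, and Y-linked reads cannot explain the females. Same-strand readthrough from an imprinted neighbour is conceivable, but nothing here points to it, and it would still represent paternal transcription across that locus.

The likelier error is omission. Your filters may remove real imprinted genes that are also abundant in decidua, and you will miss transcripts without informative SNPs or poly(A) tails. That limits the completeness of the list without weakening the genes on it. Recovering Peg10 and Dlk1 also reassures me that the parental labels are the right way round.

I would go ahead as planned and read those genes as imprinted and paternally expressed in E13.5 placenta of these hybrids. Given the pattern you describe, I am confident that the risk of a false call is low.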